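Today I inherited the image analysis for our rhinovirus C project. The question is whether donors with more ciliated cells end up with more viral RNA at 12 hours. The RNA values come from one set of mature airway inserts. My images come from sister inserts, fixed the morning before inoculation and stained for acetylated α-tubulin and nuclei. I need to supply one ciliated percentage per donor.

Do I need another marker? Twelve hours after infection, I would, because ciliated cells can lose their apical tubulin yet stay FOXJ1-positive. I would then identify them by FOXJ1, note cilia separately, and confirm the effect against mocks, since reports are mixed. However, my inserts were mature and fixed before any virus was added, so infection cannot have altered their staining. I will count tufts as usual, divide by the total cells scored for each donor, and plot that percentage against viral RNA.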